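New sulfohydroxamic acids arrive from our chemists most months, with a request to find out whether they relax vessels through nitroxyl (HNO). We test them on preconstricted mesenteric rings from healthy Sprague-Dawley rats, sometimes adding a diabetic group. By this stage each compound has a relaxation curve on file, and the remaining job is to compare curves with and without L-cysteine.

Put 26 µM EDTA in all Krebs for this job, and confirm that cysteine inhibits Angeli's salt in it.

1. Check the recipe first. In chelator-free buffer, healthy rings can relax almost normally to this known HNO donor despite newly added cysteine. EDTA restores the block, so repeat any old negatives obtained without it.
2. Record full curves for compound and donor, with and without 3 mM cysteine given five minutes before. Do so in every group, because success in diabetic rings does not vouch for healthy ones.
3. Probe nitric oxide separately with 100 µM hydroxocobalamin for 15 minutes, using DEA/NO as the reference. This cannot replace step 2.
4. Report ΔpEC50 (control minus treated) and the change in maximum with confidence intervals, since a fall in either measure is inhibition. The fold shift equals 10^ΔpEC50.
5. Read the agents together. Inhibition of both favours HNO but is not proof, because sulfide donors can also be inhibited. Inhibition of the donor alone argues against extracellular HNO, and inhibition of neither means a failed assay.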